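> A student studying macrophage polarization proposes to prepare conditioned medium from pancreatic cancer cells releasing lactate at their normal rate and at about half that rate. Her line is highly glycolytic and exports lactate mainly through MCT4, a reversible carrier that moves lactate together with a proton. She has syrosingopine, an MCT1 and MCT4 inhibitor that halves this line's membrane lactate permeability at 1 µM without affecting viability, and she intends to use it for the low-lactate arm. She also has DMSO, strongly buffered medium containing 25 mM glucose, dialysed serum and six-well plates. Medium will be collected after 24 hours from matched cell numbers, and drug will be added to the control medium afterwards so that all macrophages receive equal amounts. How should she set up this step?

The tempting setup is 1 µM syrosingopine against DMSO for 24 hours. Drug carryover is already matched, viability is unaffected at that dose, dialysed serum removes background lactate, and strong buffering limits differences in acidity. Glucose at 25 mM should last at ordinary densities. What remains is whether half the permeability means half the release.

Export depends on both permeability and the lactate and proton gradient. When the carrier is partly blocked, glycolysis keeps making lactate, which accumulates inside until the steeper gradient restores export. Published results on how fully it recovers are mixed, and in some cell lines output stays lower. At steady state, release equals net production, so it falls only if that accumulation slows production or diverts pyruvate elsewhere.

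Rough, typical figures show how quickly this happens. A million cells contain about 2 µL of water and might release 0.5 µmol of lactate per hour. Raising their internal lactate by 10 mM stores only 0.02 µmol, a few minutes of output. Even a much larger rise would be complete early in a 24-hour collection. Feedback on glycolysis or carrier saturation could leave some lasting reduction, but nothing given suggests that it would be half. The likely outcome at 1 µM is two media with similar lactate, and an unchanged macrophage response would then be misread as lactate being irrelevant.

Stronger inhibition should eventually make export limiting, but the necessary dose cannot be calculated from the permeability figure. It would also work by backing up metabolism, so the reassurance about viability at 1 µM would no longer apply.

She should therefore choose the dose from measured release before making medium for macrophages. In six-well plates, she should compare DMSO with roughly 1, 2, 5, 10 and 20 µM drug at equal solvent, using the intended density and volume, and assay medium lactate at 24 hours alongside final viable cell counts. The low-lactate arm should use the lowest dose that halves lactate without cell loss, with that same dose added to the control medium afterwards. If no dose achieves this, syrosingopine cannot supply the intended comparison, and lactate production must be reduced instead.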